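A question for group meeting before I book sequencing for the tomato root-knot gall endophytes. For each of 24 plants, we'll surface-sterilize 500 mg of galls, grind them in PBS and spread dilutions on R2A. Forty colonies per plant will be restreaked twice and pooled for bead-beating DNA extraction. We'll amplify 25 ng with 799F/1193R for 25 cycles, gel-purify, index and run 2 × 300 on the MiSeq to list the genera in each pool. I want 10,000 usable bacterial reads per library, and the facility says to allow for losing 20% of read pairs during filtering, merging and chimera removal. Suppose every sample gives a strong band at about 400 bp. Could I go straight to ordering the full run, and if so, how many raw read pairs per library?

My first concern with gall material is host DNA taking up reads. The 799F primer discriminates against chloroplasts, but this pair can amplify plant mitochondrial sequence. What actually goes into my extraction, though? It is colonies picked from R2A and restreaked twice, so tomato and nematode DNA should have been left behind. A strong band at about 400 bp also fits the bacterial product. I have no reason to add a host allowance or pay for a pilot to measure one.

Could reagent contaminants take a substantial share? That is mainly a problem with scarce template, and I have 25 ng of DNA from cultures, amplified for only 25 cycles. Merging should be fine too, because 2 × 300 reads across roughly 400 bp overlap by about 200 bases, leaving room to trim poor ends. Nothing there suggests that the facility's 20% loss is too optimistic.

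Then there is depth. Each pool contains at most 40 different isolates, so 10,000 usable reads averages 250 per colony. Biomass, lysis and 16S copy number will make that uneven, but an isolate at a tenth of the average would still give about 25 reads. Growth on R2A limits which endophytes I recover, but I am only listing the genera in each pool, so that doesn't undermine the aim.

That leaves the stated processing loss, and 10,000 divided by 0.8 is 12,500. I am confident I can go straight to the full run, ordering a minimum of 12,500 raw read pairs per library, or at least 300,000 across the 24 libraries.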